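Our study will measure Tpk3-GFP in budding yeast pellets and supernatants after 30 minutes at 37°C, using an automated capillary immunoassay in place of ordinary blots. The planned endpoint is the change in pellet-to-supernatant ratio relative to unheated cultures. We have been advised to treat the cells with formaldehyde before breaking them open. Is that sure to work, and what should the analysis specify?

Yes, crosslinking yields pellet enrichment for this protein and treatment. Without it, Tpk3 shows none even while Pab1 is enriched, and changing the detector does not change what sediments.

After treatment, heated and unheated cultures will receive 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine before washing and lysis. We will confirm that the instrument detects fixed Tpk3-GFP and compare ratios between groups.

Enrichment alone will not count as recruitment, since fixation could be generating clusters. We will make that claim only if live imaging at the treatment temperatures shows stress-induced foci.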